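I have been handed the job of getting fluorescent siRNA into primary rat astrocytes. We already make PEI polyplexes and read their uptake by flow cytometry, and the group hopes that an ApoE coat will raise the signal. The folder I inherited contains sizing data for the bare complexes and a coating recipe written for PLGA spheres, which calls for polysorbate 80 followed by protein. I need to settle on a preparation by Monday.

That recipe assumes a solid particle, whereas mine are held together by charge. Polysorbate can wipe out their uptake while leaving size and zeta potential normal and increasing ApoE binding, so my bench checks would mislead me. I will drop it and incubate the formed polyplexes directly with 12.5 µg/mL ApoE for an hour at room temperature. I expect a slight gain with PEI, and would try a hydrophobic polymer for more. Since I cannot assume astrocytes will benefit, I will compare coated complexes, bare complexes and free siRNA after trypan blue quenching.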